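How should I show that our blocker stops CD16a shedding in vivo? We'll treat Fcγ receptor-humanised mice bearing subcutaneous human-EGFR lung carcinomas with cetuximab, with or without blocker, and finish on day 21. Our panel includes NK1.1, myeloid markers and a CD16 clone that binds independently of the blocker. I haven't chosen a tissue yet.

Most people would worry about the blocker masking the stain, but your clone settles that. What remains is that you'll infer a process from what it leaves behind, and other gains and losses can swamp its contribution. A tagged protein can carry cargo into plant peroxisomes efficiently yet scarcely show up in those organelles, possibly because it is removed afterwards.

Surface CD16a can similarly hide a success. Tumour NK cells and macrophages can display less under an effective combination, probably because synthesis or internalisation also shifts, so sampling there could make you abandon the blocker.

Choose blood, and specifically its NK cells, since blood monocytes have no loss to rescue in this model. Add an isotype group, allow 7–10 mice per arm, and set positivity with a fluorescence-minus-one control. Cetuximab should reduce the CD16a-positive percentage of NK cells, and a working blocker will prevent that reduction.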